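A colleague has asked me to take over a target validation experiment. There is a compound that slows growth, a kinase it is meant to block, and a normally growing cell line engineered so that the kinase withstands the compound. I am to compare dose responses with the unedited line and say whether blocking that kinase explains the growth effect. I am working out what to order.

I cannot equate missing resistance with off-target action. The engineered kinase might be half as active, with another kinase sustaining growth. Inhibiting that substitute too could cancel or outweigh the protection.

I therefore need a separate substrate to compare drug-free phosphorylation per enzyme. For both lines' plates, I also need a selective inhibitor of the suspected substitute, plus a second target inhibitor that spares it and that the mutant withstands. Hypersensitivity to only the former would suggest compensation, without proving on-target action. The idea is thinly tested, so these controls are my check.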